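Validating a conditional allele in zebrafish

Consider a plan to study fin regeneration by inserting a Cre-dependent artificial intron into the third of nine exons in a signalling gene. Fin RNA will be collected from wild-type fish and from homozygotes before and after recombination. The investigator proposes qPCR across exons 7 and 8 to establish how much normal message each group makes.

That assay also counts defective messages in which the cassette's donor has joined exon 4, omitting the end of exon 3. Laboratories report differing outcomes, so in fish treat this as a suspicion to follow up. Measure the native 3–4 junction alongside 7–8, each as 100 × 2^(−ΔΔCt) percent of wild type, and sequence RT-PCR products running from exon 2 to exons 4 and 5. A frameshift will not stop the omission, but is the best first bet for disabling its product. Choose a site where the loss shifts the frame and brings an early stop.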